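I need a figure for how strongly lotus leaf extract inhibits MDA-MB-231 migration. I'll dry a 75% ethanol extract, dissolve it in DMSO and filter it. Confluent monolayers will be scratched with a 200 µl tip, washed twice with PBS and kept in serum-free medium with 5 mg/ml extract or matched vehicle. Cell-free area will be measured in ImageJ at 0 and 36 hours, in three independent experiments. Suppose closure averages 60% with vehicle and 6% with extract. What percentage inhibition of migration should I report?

The arithmetic gives (60 − 6)/60, or 90% less closure. That measures migration only if the treated cells remain alive and healthy, because dying cells also leave a scratch open.

Here that is a serious doubt. Crude plant extracts often reduce cancer cell viability at tens to hundreds of micrograms per millilitre, so 5 mg/ml is roughly ten to a hundred times higher. Lotus leaf is rich in alkaloids and polyphenols, and the cells face these for 36 hours without serum proteins to bind them. Substantial injury or detachment is likely and could account for the entire effect. Matched vehicle controls only for DMSO, and serum withdrawal limits proliferation without excluding death.

Run a dilution series under the same serum-free, 36-hour conditions, using live/dead staining and cell counts, since the extract can interfere with MTT readings. Then repeat the scratch assay at concentrations that preserve roughly 90% viability or more.

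You should not report a percentage inhibition of migration from this experiment. You can report only a 90% reduction in wound closure at a probably cytotoxic concentration.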